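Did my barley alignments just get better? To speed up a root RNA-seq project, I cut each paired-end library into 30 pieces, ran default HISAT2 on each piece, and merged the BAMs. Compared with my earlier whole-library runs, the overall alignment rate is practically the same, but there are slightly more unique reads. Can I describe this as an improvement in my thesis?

Best answer: Numbers like these arise because each HISAT2 process learns splice sites from the reads it has already seen. Learned sites seem mostly to expose extra placements, so a process with fewer reads misses alternatives and calls some multimapped reads unique. Please don't claim better accuracy.

Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Roughly, expect the former to rise 1–2% and the latter to fall about a tenth. That guide rests on limited human data, so check whether your own unique gain matches your loss of multimapped reads.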